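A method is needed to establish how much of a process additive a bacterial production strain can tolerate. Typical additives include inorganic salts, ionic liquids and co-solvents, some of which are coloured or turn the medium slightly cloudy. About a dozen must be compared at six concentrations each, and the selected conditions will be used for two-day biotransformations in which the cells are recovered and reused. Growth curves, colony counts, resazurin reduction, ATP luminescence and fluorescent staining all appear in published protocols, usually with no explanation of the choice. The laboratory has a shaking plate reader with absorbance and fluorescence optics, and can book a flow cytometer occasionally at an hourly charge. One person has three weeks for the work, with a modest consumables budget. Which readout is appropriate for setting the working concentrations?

Use colony counts after 48 hours of exposure to set the working concentrations, because reuse depends on survival and counts are unaffected by colour or cloudiness.

1. In week one, shortlist using triplicate growth curves with cell-free blanks at every concentration. Spot-plate the endpoints, since cells that cannot grow may still survive.
2. In week two, test two or three concentrations near each limit at process cell density. Wash, dilute and count 10 µL spots.
3. In week three, confirm product formation over two or three reuse cycles against additive-free controls. Activity takes priority if it disagrees with counts.

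Additives can distort resazurin and ATP signals, and ATP also needs luminescence detection. Book cytometry only if counts fall while activity persists and you need to know why.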